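Does disabling a protein's grip keep it off its partner? The yeast kinase Cdc5 barely binds in vitro once two phosphate-holding residues are mutated, yet in cells half or more of its recruitment to chromosomes remains, possibly through other contacts. A shutdown that is convincing in one context may be incomplete in another.

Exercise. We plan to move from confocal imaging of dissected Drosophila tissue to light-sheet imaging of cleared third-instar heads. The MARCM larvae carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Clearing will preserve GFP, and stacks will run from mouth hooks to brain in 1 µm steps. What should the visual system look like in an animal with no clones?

Solution. Predicting darkness would mean trusting an inhibition in every cell type. Gal80 corresponds to the Cdc5 mutations, and GFP outside clones to the recruitment that survives them. Any such signal could be misread as a clone or a faulty stock. The resemblance gives a reason to look, but supplies neither a location nor a mechanism.

The location comes from observation. In dissected preparations, Bolwig's nerve, the larval optic nerve, is GFP-positive despite Tub-Gal80. Changing microscopes should not remove it, so expect one bundle per side, starting near the mouth hooks, crossing the eye disc and following the optic stalk into the brain. Confirm this in cleared, unshocked larvae of the full genotype. Keep specimens showing that bundle, exclude it from counts, and suspect missing Gal80 when the whole photoreceptor field is green.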